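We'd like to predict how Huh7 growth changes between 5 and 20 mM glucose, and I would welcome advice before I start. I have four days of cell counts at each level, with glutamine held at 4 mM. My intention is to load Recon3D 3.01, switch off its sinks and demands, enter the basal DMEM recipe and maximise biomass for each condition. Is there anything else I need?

Basal DMEM contains no lipid, so both runs will return zero. Your model's phospholipids use Rtotal, Rtotal2 and Rtotal3, acyl placeholders it cannot build and normally obtains from a triglyceride sink. Restoring that sink would contaminate your comparison with free energy. Instead, reversibly pool one each of cytosolic palmitoyl-, stearoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, and let that interconvert with Rtotal2-CoA and Rtotal3-CoA. Test each donor's production, remembering that cells cannot make linoleate. Compare glucose levels once the model grows on DMEM and creates no ATP or carbon when unfed.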